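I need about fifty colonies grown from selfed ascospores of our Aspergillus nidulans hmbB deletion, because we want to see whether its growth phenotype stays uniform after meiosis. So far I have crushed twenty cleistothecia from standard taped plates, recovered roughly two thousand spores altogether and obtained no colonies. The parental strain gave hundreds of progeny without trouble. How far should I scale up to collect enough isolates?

Your progeny collection depends first on getting better-filled cleistothecia. Under tape, this mutant makes bodies with around a hundred spores or none, and simply untaping ordinary plates does not fix that. It seems to need intermediate oxygen restriction, so a tighter seal works against you. Deep, unsealed agar can raise spores per body several hundredfold.

1. Dispense 40–45 mL of complete agar per 9 cm dish, with a minimal set if convenient. Spot the mutant and a veA-matched parent so their edges stay free.

2. Grow them in total darkness at 37 °C, lidded but never sealed or boxed airtight. Watch for shrinking agar.

3. Keep some taped and normal-depth unsealed cultures to verify the benefit. The supporting data are few, the oxygen explanation is unconfirmed, and the ideal fill may depend on your dishes.

4. Harvest separate batches after two, four and six weeks. Spores become plentiful at four to six weeks, but survival slides from around 1% at two weeks to under 0.1% at four and effectively none at six. Collect progeny from both earlier batches.

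5. Pick the scarce normal-sized bodies along the outer edge, logging their numbers separately from the miniatures.

6. Clean, size and crush at least ten individually. Count true spores by microscopy, as reddish granules could inflate your totals.

7. Pool and plate at least 100,000 spores. Work out percentage viability as 100 × colonies / spores plated.

8. Scale up using spores needed = 50 × 100 / percentage viability. If viability were 0.05%, you would need 100,000 spores, or about ten large four-week bodies. Allow severalfold extra.

Parental bodies should measure about 180–300 µm and contain 100,000 to a million spores, with roughly a third viable. Deep agar will not bring mutant survival to that level, so your isolates will represent rare survivors. Record each one's source by agar volume, closure, age and colony position.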